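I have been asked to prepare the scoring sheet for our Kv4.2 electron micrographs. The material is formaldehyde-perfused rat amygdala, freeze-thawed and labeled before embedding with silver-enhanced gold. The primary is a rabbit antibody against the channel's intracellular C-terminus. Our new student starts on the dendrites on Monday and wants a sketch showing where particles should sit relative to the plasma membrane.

Can I draw this from the topology? That would mislead me with K57/1, which was raised against an extracellular Kv4.2 loop yet labels the cytoplasmic side in aldehyde-fixed rodent amygdala. Our primary is against the C-terminus, however, and C-terminal labeling in such tissue lies on the cytoplasmic side, just as predicted. The usual reading holds. I will sketch the particles along the inner edge of the membrane and have the student score cleanly cross-sectioned profiles, alongside our normal specificity controls.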